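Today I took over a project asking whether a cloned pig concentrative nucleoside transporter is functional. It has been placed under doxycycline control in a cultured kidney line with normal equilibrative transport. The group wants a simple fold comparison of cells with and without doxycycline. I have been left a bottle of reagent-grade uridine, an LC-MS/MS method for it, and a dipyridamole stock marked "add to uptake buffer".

The uridine is unlabelled, so my peak will include whatever the cells contain already. Dipyridamole might hold that pool inside, raising my denominator and reducing the fold change even as the induced peak grows. The trapping idea is untested, particularly in these cells.

I will therefore try 50 nM nitrobenzylthioinosine, which blocks ENT1, beside 5 µM dipyridamole and no inhibitor. Uridine-free dishes for each will show whether the baseline rises. The best measured induced/uninduced ratio decides my buffer, and only for uridine, since a drug such as gemcitabine may favour dipyridamole.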